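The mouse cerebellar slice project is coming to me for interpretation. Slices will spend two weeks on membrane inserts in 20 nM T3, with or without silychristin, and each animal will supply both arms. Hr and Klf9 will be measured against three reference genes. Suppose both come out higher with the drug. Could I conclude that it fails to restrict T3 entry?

Differences between animals needn't trouble me, since each is its own control. But I would be reasoning backwards from a late response to a flux that nobody measured. That works only if the two reliably move together, and a long drug exposure gives no such guarantee.

Human brain organoids can show higher levels of these transcripts under chronic silychristin plus T3 even while removing less hormone from their medium. Blocking deiodination does likewise. With the cause unknown, I can't say whether slices will follow, but I might be calling a real block a failure.

So higher expression would leave the question open. To settle it, I'll compare T3 beneath slices and beneath empty inserts, 48 hours after a full medium change. Less depletion with the drug, given comparable tissue size and apoptosis, would support inhibition whatever the genes do. I'll add an iopanoic acid arm and measure 3,3′-T2 and 3′-T1. If that reference raises T2 / (T2 + T1) while silychristin leaves it alone, transport becomes the likelier target.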